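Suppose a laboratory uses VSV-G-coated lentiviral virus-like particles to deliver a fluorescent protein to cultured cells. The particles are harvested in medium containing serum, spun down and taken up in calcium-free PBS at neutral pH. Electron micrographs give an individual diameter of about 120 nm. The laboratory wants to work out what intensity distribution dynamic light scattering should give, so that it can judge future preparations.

The instrument measures diffusion and converts it to diameter through d = kT/(3πηD), where kT is thermal energy, η is viscosity and D is the diffusion coefficient. Particles stuck together diffuse as one object, so the micrograph diameter applies only if they remain separate.

VSV-G lentiviral particles can adhere to each other, possibly through envelope glycans, while serum proteins disperse them. Purification lowers serum per particle and therefore favors clusters. Since large objects dominate scattering, the expected main peak moves to roughly 400-500 nm.

It follows that restoring serum should reverse the shift. Add graded amounts, up to 10%, to several particle dilutions below pH 7.4. Measure these and matching blanks with fixed optical settings, and calculate R = cluster peak intensity / free-particle peak intensity. R should drop as the serum-to-particle ratio rises.

Serum itself scatters near 60 nm and inflates the denominator, so a second test is necessary. Truly dispersed particles retain their signal after 0.2 µm filtration, whereas clusters are removed.

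This reasoning is extrapolated from genome-carrying vectors, so let the titration decide whether it fits these particles.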